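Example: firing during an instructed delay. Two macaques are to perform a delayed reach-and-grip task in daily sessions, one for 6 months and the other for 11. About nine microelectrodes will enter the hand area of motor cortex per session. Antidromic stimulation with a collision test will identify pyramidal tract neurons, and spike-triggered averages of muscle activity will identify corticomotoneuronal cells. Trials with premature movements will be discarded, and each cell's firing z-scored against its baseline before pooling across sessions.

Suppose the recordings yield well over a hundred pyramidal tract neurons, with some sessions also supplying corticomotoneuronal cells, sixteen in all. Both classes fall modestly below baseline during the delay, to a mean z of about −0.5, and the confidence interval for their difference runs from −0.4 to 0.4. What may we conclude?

Let's follow one neuron through a session. An electrode settles nearby, a few antidromic spikes arrive, and their effects fade quickly. Trial after trial, the cell passes through baseline, waiting and movement. Spike-triggered averaging does nothing to it, and discarding premature movements means we measure it while the monkey really is waiting.

Could our sixteen corticomotoneuronal cells have lived through different days, or at different sites, from the rest? Somewhat, but their sessions are part of the same series, with the same task and hand area. Each cell is also compared with its own baseline, which removes stable differences in rate. To hide a real class difference, those sessions would have to shift delay modulation itself by several tenths of a z unit, in just the direction that cancels it. Nothing suggests that, and we can check using neighbours recorded on the same days.

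So we may conclude that both classes are modestly suppressed relative to baseline, with no detectable difference. Cells that contact motoneurons directly appear to share in the general decline. We shouldn't claim identical suppression, because a difference of up to 0.4 remains possible, and that is sizeable beside a mean of −0.5.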